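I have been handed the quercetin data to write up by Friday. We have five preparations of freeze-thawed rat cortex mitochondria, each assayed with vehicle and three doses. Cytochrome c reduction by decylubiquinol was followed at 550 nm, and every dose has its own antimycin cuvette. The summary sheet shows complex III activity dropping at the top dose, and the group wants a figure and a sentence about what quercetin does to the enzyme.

Writing "quercetin inhibits complex III" from that sheet could blame the enzyme for a change in the blank. Quercetin is redox-active and may move electrons to cytochrome c outside the enzyme. Since that route competes for substrates, it need not run equally fast with the enzyme working and blocked, so even matched blanks can subtract too much.

What I most need to know is which rate moved. I'll recover the initial total rate T and antimycin rate B, then plot both beside S = T − B in the same absolute units. I'll calculate changes from each preparation's vehicle, with confidence intervals across preparations, using ΔS = ΔT − ΔB.

Falling T with stable B supports inhibition. Steady T with rising B suggests interference, although a wide interval won't let me call T steady. If T falls and B rises, both may contribute.

If B rose, I'll test quercetin without mitochondria against cytochrome c, quinol and both, remembering that a bypass might need mitochondrial material. I'll also request oxygen consumption measurements, since real inhibition could be hidden. Should B explain the loss, my sentence will say so and leave inhibition unproven.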